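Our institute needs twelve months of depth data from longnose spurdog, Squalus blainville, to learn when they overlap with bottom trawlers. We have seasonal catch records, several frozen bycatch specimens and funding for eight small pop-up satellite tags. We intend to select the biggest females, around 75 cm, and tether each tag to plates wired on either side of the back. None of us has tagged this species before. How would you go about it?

Most people would first steer clear of the dorsal spine and wire through the muscle near the fin's rear. In common spurdog, however, that thin tissue lets wires wander outward, often freeing the tag a little after the half-year mark. Aim instead to lodge the anterior wire in the cartilage at the foot of the first dorsal spine.

This is thinly supported even in large common spurdog, and unproven in your species or in fish so small. Thaw a specimen, therefore, and establish whether there is enough cartilage and safe clearance from the vertebrae. Also assess whether these females can reasonably tow the tag.

If so, align the anterior holes of both padded plates with the spine's base. Pierce the cartilage transversely with a hollow needle, expecting it to feel stiffer than muscle and avoiding the spine itself. Make the posterior passage parallel, through muscle, then thread and fasten both wires. Allow just enough tether to clear the fin.

Deploy a few tags first. Any that come up prematurely with the whole mount attached suggest that the anchor is not holding.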